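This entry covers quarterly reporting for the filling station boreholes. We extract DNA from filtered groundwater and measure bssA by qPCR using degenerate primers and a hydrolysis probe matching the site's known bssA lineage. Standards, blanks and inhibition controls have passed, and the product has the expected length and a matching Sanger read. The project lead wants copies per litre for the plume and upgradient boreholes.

A hasty report would present copies per reaction as though they were comparable, although boreholes yield different volumes of water. It would also be a mistake to delay this report for deep sequencing. That precaution belongs to broad SYBR assays of environmental DNA, where unrelated products add signal even when the band and Sanger read look right. This assay uses a probe, so products lacking its binding site go uncounted. Proceed as usual.

1. Convert each Cq to copies per reaction with the run's standard curve, because this accounts for amplification efficiency.
2. Calculate copies per litre = copies per reaction × dilution factor × (elution volume / template volume) / litres filtered. This puts all boreholes on the same basis.
3. Flag results below the quantification limit, because differences among them are unreliable.
4. Compare plume and upgradient values, showing replicate variation, since enrichment is relative to local background.
5. Describe the result as the genetic potential of the lineage detected, because the probe may miss other variants and genes do not establish activity.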